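Dear student,

A crystallographer naturally assumes that a crystal contains the compound she dissolved. Yet over weeks in wet ethanol, a normally sturdy trifluoromethyl group can become a carboxylic acid, leaving her modelling atoms that have gone.

An enzymologist likewise credits his enzyme with every product in the tube. But doubly hydroxylated arginine can decay unaided to singly hydroxylated forms, so his apparent intermediate may be debris. Both samples go on changing before anyone measures them. Now to your plan.

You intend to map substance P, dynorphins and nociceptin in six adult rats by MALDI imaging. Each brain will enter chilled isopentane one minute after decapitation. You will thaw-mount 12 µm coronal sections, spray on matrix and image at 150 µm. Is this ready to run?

Your analytes also have time to react, and whenever that happens, the original dwindles while its products accumulate. Intact peptides correspond to the dissolved compound, and fragments to the acid. Here, though, the agents are peptidases, too quick to outrun. They work until the brain freezes and probably restart on mounting. You would overstate fragments and might declare nociceptin absent.

Even freezing at one minute fails to preserve labile neuropeptides, so add a step. Within that minute, start heating the whole, fresh brain in a conductive stabilizer at 95 °C. Complete the structure-preserving cycle, then freeze and store at −80 °C. Expect two to six times the signal for many intact peptides, with slight flattening and small voids that are tolerable at 150 µm.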